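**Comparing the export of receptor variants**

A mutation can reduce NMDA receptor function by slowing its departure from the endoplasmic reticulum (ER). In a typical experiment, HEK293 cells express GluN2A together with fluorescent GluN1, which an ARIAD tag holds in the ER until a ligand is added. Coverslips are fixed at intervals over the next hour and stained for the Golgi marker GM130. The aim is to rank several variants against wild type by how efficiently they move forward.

The partner subunit is GluN2A, and that decides the readout. Unlike GluN1/GluN3A, these receptors reach the surface without detectably accumulating in the GM130-positive Golgi, so normal and retained variants can both give flat colocalization curves. Instead, fix cells 60 minutes after release and stain the extracellular tag without permeabilization. Divide each cell's background-subtracted surface signal by its native tag fluorescence, then normalize to released wild type. Evidence is limited and laboratories differ, so first follow your own wild type over time with both readouts.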